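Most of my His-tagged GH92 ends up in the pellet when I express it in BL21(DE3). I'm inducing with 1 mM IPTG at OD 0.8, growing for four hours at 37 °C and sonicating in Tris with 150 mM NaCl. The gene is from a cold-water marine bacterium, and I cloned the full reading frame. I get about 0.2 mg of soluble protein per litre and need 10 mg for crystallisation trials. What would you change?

My first change would be to express it much colder, since proteins from cold-water bacteria often misfold at 37 °C. Grow to OD 0.6, cool the flasks, add 0.1 mM IPTG and leave them for about 20 hours at 16 °C.

Also run the sequence through SignalP today. Many GH92s are exported or are lipoproteins, and the full reading frame would retain a hydrophobic signal peptide that promotes aggregation. If one is predicted, reclone without it, removing the lipidated cysteine too if present. An AlphaFold model will help you trim any disordered linker, which also benefits crystallisation.

Compare the original and trimmed constructs in 50 mL cultures at 16 and 20 °C, running equivalent amounts of total, soluble and pellet fractions on a gel. A small nickel pull-down gives a better estimate of usable yield. If solubility remains poor, I would work through these in order:

- Improve the lysis, since the protein may aggregate during extraction. Use 50 mM HEPES pH 7.5, 300 to 500 mM NaCl, 10% glycerol and 20 mM imidazole, and sonicate in short pulses on ice. If the pellet shows the full pattern of host proteins, you have unbroken cells and should add lysozyme.
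- Give it help folding with ArcticExpress at about 12 °C, watching for the chaperonin copurifying.
- Try a cleavable MBP or SUMO fusion, and check that the protein stays soluble after cleavage.
- Screen two or three close homologues, which is usually a better investment than refolding such a large, multidomain enzyme.

GH92s need calcium, so include 1 to 2 mM calcium chloride in the gel filtration and assay buffers, and avoid EDTA and phosphate. Before scaling up, check for a single symmetrical gel filtration peak and try 4-nitrophenyl alpha-mannoside, although some members barely cleave it. Even 2 to 3 mg per litre would give you 10 mg from about 6 L after losses, and Terrific Broth can reduce that volume.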